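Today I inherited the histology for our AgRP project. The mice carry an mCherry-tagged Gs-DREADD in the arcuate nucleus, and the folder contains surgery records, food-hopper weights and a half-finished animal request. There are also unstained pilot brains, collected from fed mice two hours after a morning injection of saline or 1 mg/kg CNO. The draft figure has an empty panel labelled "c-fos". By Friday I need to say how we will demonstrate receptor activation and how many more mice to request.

I first need to ask what a working receptor would leave behind. I am tempted to reason that Gs activates CREB, CREB regulates Fos, and so c-fos must appear. That last step is unsafe. AgRP neurons can respond to Gs with phosphorylated CREB (pCREB) and drive several days of extra eating, yet show no detectable c-fos increase. The bright c-fos images I remember belong to Gq, which leaves pCREB apparently unmoved.

So I will give that panel to pCREB. I will co-stain the pilot brains for mCherry and find the percentage of tagged neurons with pCREB in each mouse. The gap between treatment means gives me Δ, and the standard deviation among mice gives me σ. My request will be 16(σ/Δ)² + 1 per group, for 80% power at two-sided 0.05.

I also need reporter-only mice given CNO, mice fasted for 20 hours to verify pCREB staining, and activated Gq tissue to verify c-fos staining. Support for this pattern is narrow and our construct could differ, so I will still count c-fos, without letting its absence disqualify any mouse.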